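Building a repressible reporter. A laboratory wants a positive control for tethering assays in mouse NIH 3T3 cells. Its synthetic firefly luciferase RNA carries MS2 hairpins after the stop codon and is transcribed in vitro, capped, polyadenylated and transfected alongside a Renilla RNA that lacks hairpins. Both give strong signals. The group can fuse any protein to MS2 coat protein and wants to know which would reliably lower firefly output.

Most people would reach for a deadenylase such as CNOT7, reasoning that removal of the poly(A) tail reduces translation and starts decay. Here that is a good choice.

Matching an enzyme to its substrate causes trouble when the target is circular. The absence of ends then persuades people to discard CNOT7 and DCP1A, although both can strongly repress circles when tethered, and to settle for a weaker circle-decay factor such as YTHDF2. This reporter, however, has a cap and a tail. It is an ordinary linear mRNA, and the usual reasoning excludes no strong candidate.

Proceed with the standard assay. Cotransfect the two reporters with mRNA encoding either the CNOT7 fusion or a neutral Flag fusion. Read both luciferases while the control signal is still strong, generally within the first day. Divide firefly by Renilla, and then divide the CNOT7 value by the Flag value to obtain the fraction remaining. Include a firefly RNA without hairpins to show that binding is required, and confirm that Renilla is unaffected. There is no need for RNase R treatment or junction-spanning primers.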